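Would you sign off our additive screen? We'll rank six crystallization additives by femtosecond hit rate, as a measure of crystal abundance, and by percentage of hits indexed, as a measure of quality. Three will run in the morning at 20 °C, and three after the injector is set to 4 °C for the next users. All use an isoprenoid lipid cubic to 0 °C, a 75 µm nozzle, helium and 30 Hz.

Your scores assume equal portions per measurement, yet a condition affecting flow changes halfway through. When the portion grows, counts rise and objects coincide more often, without the specimen being any different.

Each portion here is the lipid crossed by a pulse. The afternoon additives could thus seem to produce more crystals of poorer quality, purely through delivery.

On cooling, cubic phase can leave the same nozzle thicker and collect in lumps instead of breaking off, probably owing to stiffness. Hit rates can approximately double and indexed frames increase, while the percentage of hits indexed drops, probably from multiple crystals. The size is too poorly established to correct for, so change the plan before running. Put all six at one temperature, confirm similar stream widths with the beam on, and assess quality from merging statistics on equal numbers of patterns.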